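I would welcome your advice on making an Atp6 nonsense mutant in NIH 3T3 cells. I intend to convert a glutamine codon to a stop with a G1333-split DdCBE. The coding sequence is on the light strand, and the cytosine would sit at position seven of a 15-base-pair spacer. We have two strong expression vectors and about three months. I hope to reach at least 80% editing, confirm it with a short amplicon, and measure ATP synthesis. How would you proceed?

Your plan needs a deliberate choice of orientation and less editor than those vectors will produce.

First, assign the halves. A glutamine-to-stop change edits the coding strand, which here is the light strand. Fuse G1333-C to the TALE that binds the heavy strand and G1333-N to the other. With a central cytosine in 3T3 cells, this edits better than the reverse. Transfect both arrangements, read your amplicon after a week and keep the better one.

Second, lower its expression. Two strong plasmids scatter edits throughout the mitochondrial genome, at several to around fifteen times background. Your amplicon would miss them, and you could blame Atp6 for an ATP defect partly caused by other genes. Join the monomers in one reading frame with T2A. Make a second version that also has the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. After transient transfection, T2A alone holds mean stray editing to about 1.5 times background or less, and the combination reaches background.

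Third, sequence whole mitochondrial genomes from untreated cells, the two-plasmid culture and both linked versions. Calculate mean off-target editing, then inspect the most edited position separately, since a low mean can hide it. Carry a linked version forward if both figures improve. Expect target editing to drop two- to threefold at this stage.

Fourth, use your three months to recover that loss. Establish stable lines and maintain expression for at least four weeks. T2A alone approaches homoplasmy, usually with little stray editing, although some editors leave it raised. T2A with the ribozyme keeps stray editing minimal and usually passes your 80% goal, although some editors miss it.

Finally, resequence the whole mitochondrial genome in those lines. Measure ATP synthesis in the ribozyme line if it reaches your goal with a clean background. If it falls short, use the T2A-only line, provided its other sites are close to the untreated control.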